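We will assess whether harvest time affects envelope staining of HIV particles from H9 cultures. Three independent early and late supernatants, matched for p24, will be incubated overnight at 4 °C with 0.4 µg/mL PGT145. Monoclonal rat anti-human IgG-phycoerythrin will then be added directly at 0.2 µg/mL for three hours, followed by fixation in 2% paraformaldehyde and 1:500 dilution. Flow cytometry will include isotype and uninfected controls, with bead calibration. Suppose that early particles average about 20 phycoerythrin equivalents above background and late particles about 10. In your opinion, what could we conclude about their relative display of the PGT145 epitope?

Your comparison depends on each bound PGT145 yielding the same fluorescence at both harvests. Several secondaries could bind one primary, but a monoclonal has few sites, typically two per IgG. In fact, you have roughly 2.7 nM primary and at most 1.3 nM secondary, with no wash, so free primary will take up much of the secondary and underlabelling is likelier. Either way, the factor should cancel, because both samples contain the same antibody totals. It would have to differ twofold to explain your result.

Could late supernatant consume more primary? It may contain more shed gp120, but PGT145 strongly prefers assembled trimers. Even at 100 ng/mL p24, virion trimers amount to only tens of picomolar as a rough estimate, far below the antibody concentration.

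Matching p24 also doesn't match vesicle content, and late cultures may add unstained events that lower the mean. To explain the whole drop, these would need to make up about half of the late gate while being scarce early. That is unlikely with a distinct virus scatter population, and your uninfected controls and event counts per unit p24 should help reveal contamination on that scale.

You could reasonably conclude that early particles display about twice as much accessible PGT145 epitope, on average, as late ones. The values are not counts of 20 and 10 trimers, and the decline could reflect lower Env incorporation, gp120 shedding or altered trimer conformation.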